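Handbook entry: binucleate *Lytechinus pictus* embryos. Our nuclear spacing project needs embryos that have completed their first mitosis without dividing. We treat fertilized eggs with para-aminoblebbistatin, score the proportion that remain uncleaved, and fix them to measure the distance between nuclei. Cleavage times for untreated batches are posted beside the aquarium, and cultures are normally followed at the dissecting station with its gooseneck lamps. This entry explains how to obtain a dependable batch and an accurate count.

Keep the treated culture dark until it is fixed. In *Strongylocentrotus purpuratus*, intense white fiber-optic light can undo this drug's block in 5–7 minutes without any washing, even though the compound is called photostable. Following a batch under the goosenecks could turn the binucleate cells you need into two-cell embryos.

1. Prepare 100 µM drug in calcium-free seawater, vortexing hard as you add the stock. This disperses it quickly. The dose comes from *S. purpuratus*, which furrows considerably at 50 µM, so confirm that it holds in our species.
2. Add embryos well before cleavage. The lead time is about an hour for cold-grown *S. purpuratus*, and it should be shortened for faster development.
3. Wrap the dish in foil and store it away from lit stages. This prevents accidental release and is the step most easily forgotten.
4. Watch a separate solvent-treated dish. It tells you the stage without exposing the batch.
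5. Score 200–300 µL portions quickly under dim transmitted light, then discard them. Returning them could mix recovering embryos into the stock.
6. Accept elongated or faintly waisted embryos as arrested. These shapes can develop after controls cleave even when the block holds.
7. Once samples show two nuclei, fix the covered stock in subdued light. Nuclear cycles continue, so waiting too long will cost you the desired stage.
8. On your first run, photograph spare arrested samples and light them for several durations, including 5–7 minutes at full power. Record furrowing and full division separately, because a restarted furrow may not finish. This shows how much viewing your setup allows.
9. During that test, measure the water temperature and hold a covered treated sample at the same temperature. Drug inactivation is only inferred, and lamp heat may play a part.

Release has been described qualitatively in just one species, with no established light threshold. Use your own test to set viewing limits for *Lytechinus*.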